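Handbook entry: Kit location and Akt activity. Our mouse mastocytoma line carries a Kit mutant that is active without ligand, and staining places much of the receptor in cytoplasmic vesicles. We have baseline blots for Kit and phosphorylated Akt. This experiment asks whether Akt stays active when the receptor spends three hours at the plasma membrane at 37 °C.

1. Add 50 µM Pitstop 2 together with 1 µg/mL filipin for three hours. Clathrin blockade alone appears to divert Kit into filipin-sensitive uptake and degradation, so Akt could weaken simply through receptor loss.
2. Include vehicle and each drug alone, because rescue evidence is thin and other labs' results are mixed.
3. Stain for Kit to verify its surface location.
4. Blot mature Kit (about 160 kDa), divide by p85, and compare with vehicle, since staining cannot establish preservation. Interpret Akt only when location and amount both pass.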